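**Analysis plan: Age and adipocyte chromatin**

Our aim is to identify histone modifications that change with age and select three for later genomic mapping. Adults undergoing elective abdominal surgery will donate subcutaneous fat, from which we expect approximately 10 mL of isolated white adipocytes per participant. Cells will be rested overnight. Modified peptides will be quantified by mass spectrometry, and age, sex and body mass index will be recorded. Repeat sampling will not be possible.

**Rationale.** Candidate selection requires enough histone from every participant to quantify uncommon marks. We will therefore extract unfractionated cells with acid. A preliminary nuclear isolation would be expected to cut yield by half or more, and inconsistently, favoring marks that are merely easy to detect. It offers little compensating benefit in cells whose volume is nearly all lipid.

**Preparation.** Drained cells will receive 0.33 M H₂SO₄, provisionally at 1:1 by volume, followed immediately by five Dounce strokes. We will record the effective concentration as 0.33 M multiplied by the acid's share of the total aqueous volume, excluding lipid. After 10 minutes at 250 × g, only the oil will be discarded. Sediment and aqueous phase will be recombined, transferred and rotated slowly for 2 hours at 4°C. The mixture will be clarified at 100,000 × g for 60 minutes at 4°C, and soluble protein precipitated with 25% trichloroacetic acid.

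**Verification.** The procedure has had little independent validation, and the best acid volume is unknown. Before enrollment, we will divide spare cells among several volumes and immunoblot each extract against whole cells at equal cell equivalents. We will adopt a volume that retains virtually all H3 and at least 70% of H2B.

We anticipate on the order of 0.1 mg of protein per participant, with histones contributing about two thirds of Coomassie staining. That estimate may be generous, because globins, ribosomal proteins and fatty acid binding protein run in the same region. Any further purification will be done by chromatography after extraction.

**Statistics.** Each modified form will be expressed as a fraction of all forms of its peptide and regressed on age, adjusting for sex, body mass index and batch. Up to three marks with the largest effects at a 5% false discovery rate will advance, provided their associations persist after adjustment for extraction yield.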